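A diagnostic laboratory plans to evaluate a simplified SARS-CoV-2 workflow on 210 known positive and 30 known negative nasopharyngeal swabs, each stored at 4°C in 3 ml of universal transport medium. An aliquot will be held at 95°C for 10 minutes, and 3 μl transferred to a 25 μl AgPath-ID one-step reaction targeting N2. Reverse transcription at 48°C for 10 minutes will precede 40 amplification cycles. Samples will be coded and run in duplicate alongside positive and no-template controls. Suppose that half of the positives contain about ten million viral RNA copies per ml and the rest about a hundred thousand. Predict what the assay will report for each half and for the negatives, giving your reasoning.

Only 3 μl of unextracted sample enters each reaction, so there is no concentration step, and any inhibitors in the medium come along too. Whether that matters depends on how many copies are available. Ten million copies per ml supplies about 30,000 per reaction, and a hundred thousand supplies about 300, whereas an N2 assay typically detects roughly 5 to 10 reliably.

Transport medium at 12% of the reaction volume is generally tolerated, and ten minutes of heating releases the RNA while leaving much of this short target amplifiable. Even a tenfold combined loss to heating and inhibition would leave about 30 effective copies from the weaker samples.

Both halves should therefore be reported positive in both wells. As rough estimates, the stronger half will give Ct values of 24 to 27 and the weaker half 31 to 34, with the hundredfold difference separating them by about 6.6 cycles. The 30 negatives and the no-template controls should show no amplification by cycle 40, and the positive controls should amplify normally.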